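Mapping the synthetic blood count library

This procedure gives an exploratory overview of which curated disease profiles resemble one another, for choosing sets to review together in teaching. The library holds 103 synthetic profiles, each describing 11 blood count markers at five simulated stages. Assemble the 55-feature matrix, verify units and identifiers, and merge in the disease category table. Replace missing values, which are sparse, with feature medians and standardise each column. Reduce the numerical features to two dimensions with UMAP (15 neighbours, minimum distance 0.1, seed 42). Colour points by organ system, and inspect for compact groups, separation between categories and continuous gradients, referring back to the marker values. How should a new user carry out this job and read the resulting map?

The map can only reflect the distances in the matrix, so preparation comes first. There should be 103 uniquely identified rows and 55 numerical columns, with consistent units and stage order. The category merge should neither add nor lose rows, and the labels should stay out of the UMAP input. Median filling could create false resemblance if a profile lacked many values, but sparse gaps should have little effect.

One possible concern is redundancy. Each marker appears five times, and related markers, such as haemoglobin and haematocrit if both are included, repeat much the same information. Standardisation equalises the columns but leaves this correlation, so sustained abnormalities count for more than brief ones. That would matter if the aim were to isolate timing, but it is a reasonable definition of overall resemblance for teaching.

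Another is that UMAP can exaggerate gaps and split continuous variation into islands. Fifteen neighbours covers about 15% of this library, a sensible compromise, while the minimum distance of 0.1 encourages tight packing. Seed 42 makes the layout repeatable without making it uniquely correct. These distortions would undermine a formal classification, but pose little risk when groups are checked against the marker values.

The procedure is suitable as written. A new user should assemble, impute, standardise and embed the matrix, then colour the points by organ system. Nearby points are candidates for joint review, whereas the axes, island sizes and distances between islands have no direct clinical meaning. A compact group is useful when its members share recognisable marker trajectories, and a gradient is useful when marker values change steadily along it. Mixed colours are expected, because diseases of different organs can produce similar anaemic or inflammatory patterns. The resulting teaching sets describe resemblance among these synthetic profiles and do not establish diagnostic separation in patients.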